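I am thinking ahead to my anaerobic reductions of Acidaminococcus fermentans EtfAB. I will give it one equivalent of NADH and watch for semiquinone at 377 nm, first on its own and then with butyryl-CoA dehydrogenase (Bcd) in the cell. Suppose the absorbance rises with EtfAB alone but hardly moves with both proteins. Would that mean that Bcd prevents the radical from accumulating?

My signal adds up everything that absorbs at 377 nm, so gains and losses can cancel. Hydroquinone formation and NADH consumption may offset much of the radical's contribution, and binding probably weakens its absorbance too. At pH 7.0 and 4 °C, this pair gives a nearly flat trace while forming about one semiquinone per EtfAB, more than without Bcd. I would have the effect backwards, and fitting with free-protein spectra could still undercount the radical.

To look for an optical effect, I will make semiquinone with dithionite, mix it with Bcd, and compare the result with the summed separate spectra at matching concentrations. Oxidized EtfAB will show whether any change is specific to the radical.

A flat trace already calls for counting by electron paramagnetic resonance, though. I will freeze matched endpoints with and without Bcd, measure them at 130 K under identical, nonsaturating conditions, and calibrate the double integrals against dithionite-titrated standards. I will put a number on Bcd's effect only after replicating both endpoints.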